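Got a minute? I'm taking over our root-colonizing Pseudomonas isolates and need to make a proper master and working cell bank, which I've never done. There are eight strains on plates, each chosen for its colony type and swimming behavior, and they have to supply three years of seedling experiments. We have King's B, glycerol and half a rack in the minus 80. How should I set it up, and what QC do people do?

Make both tiers now with as few passages as possible, because Pseudomonas readily throws colony and motility variants on old plates and in prolonged culture. I'd freeze five master and 30 working vials per strain, which fits in four 81-place boxes. Adjust that to one working vial per experiment, plus a third spare.

- Today, freeze a sweep of each original plate in King's B with 20% glycerol as insurance.
- Streak each strain on King's B for 24 to 48 hours at 28°C. Photograph the colonies and choose three typical ones.
- Grow each separately in shaken King's B to late log phase. Avoid static or old cultures, which favor biofilm formers and gacS/gacA mutants.
- Mix 1:1 with sterile 40% glycerol and freeze 0.5 mL aliquots at minus 80. Keep as your master the candidate that matches the original colony type and swimming.
- Scrape a still-frozen master into broth, grow once and freeze the working lot the same way.

For QC, test a vial from each tier after a week in the freezer:

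- Streak for purity, colony type and fluorescence, and plate dilutions for a baseline viable count and variant frequency.
- Measure swimming in 0.3% agar in triplicate after 16 to 24 hours, keeping the medium, plate volume and drying time fixed.
- Confirm identity by rpoD sequencing, since 16S separates pseudomonads poorly. Genome sequencing of the masters is better if affordable, especially for close relatives.
- Run one seedling colonization assay as your baseline.

Start each experiment from a new working vial and discard it afterwards. Repeat the counts, morphology and swimming yearly and for each new lot, remaking any lot that drifts from the master. Handle one strain at a time to prevent swaps, log vial positions, and keep two masters of each in another freezer.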